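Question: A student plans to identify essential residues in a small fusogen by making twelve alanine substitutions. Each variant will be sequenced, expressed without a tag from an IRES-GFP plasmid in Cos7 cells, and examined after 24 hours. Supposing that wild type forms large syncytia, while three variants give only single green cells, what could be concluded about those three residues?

Model answer: The familiar objection that a tag has spoiled the protein doesn't apply, since there is none.

Nevertheless, complete loss of function is being inferred from a construct with an accessory element, shown to be suitable only for the fully active protein. A format can pass that test and still conceal residual activity, whatever its marker shows. The three variants may thus be merely weakened, and calling their residues essential would overstate the result.

All that follows is that they give no detectable fusion in this format. Through an unknown mechanism, downstream IRES-GFP can make a weak fusogen score as inactive even in fluorescent cells. Before adding any tags, the student should express the variants and wild type untagged and alone on their transcripts, include empty vector, and stain nuclei and F-actin at matched times. Reproducible syncytia would show that the residue isn't essential. Continued failure would call for checks of expression and surface delivery before the residue is assigned a role in fusion itself.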